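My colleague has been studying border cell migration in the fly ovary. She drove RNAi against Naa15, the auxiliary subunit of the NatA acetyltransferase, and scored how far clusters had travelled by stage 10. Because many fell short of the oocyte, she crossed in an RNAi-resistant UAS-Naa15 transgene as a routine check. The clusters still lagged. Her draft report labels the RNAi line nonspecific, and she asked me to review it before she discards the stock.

Most people would begin as she did, by restoring only the gene they silenced. That assumes the cells have enough free partner to turn the new protein into working enzyme. Naa15 functions with the catalytic subunit Naa10, and a subunit supplied without enough partner may aggregate, be degraded, or sit idle. This can happen even though the RNAi was never aimed at Naa10, so her cross does not establish that the line is nonspecific.

She should keep the stock and proceed as follows, giving priority to the second step.

1. Express Naa15 with and without Naa10 in cultured fly cells, and blot soluble and total protein. Better solubility with Naa10 would warn against relying on a single transgene.
2. Build flies that carry the RNAi with both resistant Naa15 and Naa10. Score them alongside a control RNAi and the knockdown carrying a neutral transgene, Naa15 alone, or Naa10 alone.
3. Use one driver so that both proteins appear in the same cells at the same time, and balance the number of UAS constructs. Express Naa10 and the pair without RNAi to reveal overexpression defects.
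4. Vary Naa15 expression with Naa10 present, and adopt the weakest level that rescues completely.
5. To ask whether acetylation is required, replace Naa10 with a catalytically inactive version. Leave any Naa15 variants until the wild-type pair works, then test them with Naa10 at comparable protein levels.
6. Score stage-matched chambers, since slow clusters may arrive eventually. Compare each rescue with both knockdown and control, and check whether Naa10 RNAi causes a similar delay.

Recovery with both transgenes and neither alone would support a specific requirement for the complex. The precedent comes from a different complex in mouse cortex, so these crosses must show whether it applies in flies. Until then, her report should describe specificity as unresolved.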